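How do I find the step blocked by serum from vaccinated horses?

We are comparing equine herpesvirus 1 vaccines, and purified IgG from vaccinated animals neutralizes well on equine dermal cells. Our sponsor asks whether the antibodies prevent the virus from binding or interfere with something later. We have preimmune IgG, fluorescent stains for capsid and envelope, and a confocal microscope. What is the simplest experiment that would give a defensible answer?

Most people would start with binding on ice, but an unchanged result cannot clear attachment. Antibodies may spare cold tethering yet cut the particles held at 37°C roughly in half.

Run both temperatures. For the warm comparison, expose cells to IgG-treated virus for 20 minutes, then to fresh medium with that IgG for 100 minutes. Fix without stripping. Against preimmune controls, measure total particles per cell and, independently, what proportion of capsids have lost their envelope. These address attachment and penetration respectively.

Support for this discrepancy is narrow, so check for degradation with shorter incubations.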